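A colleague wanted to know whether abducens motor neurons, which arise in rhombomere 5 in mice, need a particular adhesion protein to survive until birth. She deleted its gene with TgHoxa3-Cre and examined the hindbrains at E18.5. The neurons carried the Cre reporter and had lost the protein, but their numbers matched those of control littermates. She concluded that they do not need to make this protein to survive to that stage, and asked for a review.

Her conclusion stands. An intact population in a TgHoxa3-Cre mutant can mislead when its progenitors might lie in caudal r6, which this driver fails to recombine. Such cases call for MafB-Cre, which reaches the whole of r6. Abducens neurons, however, come from r5, well within the territory of the line she used, and the staining shows that deletion occurred in the very cells she counted. Adding drivers would not change the interpretation. She should report the counts per animal, with the usual confidence interval for the difference between genotypes.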